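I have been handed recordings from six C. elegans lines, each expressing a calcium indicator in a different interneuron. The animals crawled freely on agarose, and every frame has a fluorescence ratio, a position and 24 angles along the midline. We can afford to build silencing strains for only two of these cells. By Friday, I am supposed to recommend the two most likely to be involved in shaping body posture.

These angles come from a worm doing two things with one body: passing a regular wave backward and adding bends that steer. As either grows, the other usually shrinks. If I rank cells by summed absolute angle, I could discard one whose activity accompanies a large exchange between the two. Signed means and phase tests could miss it too, if the change favors no side or phase. My shortlist therefore needs a separate score for each kind of bending.

I will run principal component analysis on pooled wild-type postures, including runs and turns, and use the resulting eigenworms for all six lines. For each frame's signed angles θ, the first two give the undulation, u = (θ·e₁)e₁ + (θ·e₂)e₂. Everything left over, r = θ − u, is turning. Summing over segments gives U = Σ|uᵢ| and T = Σ|rᵢ|. I will calculate Σ|θᵢ| directly, since it need not equal U + T.

Before ranking anything, I want four eigenworms to explain roughly 85% or more of the variance, u to form travelling waves whose frequency follows speed, and T to grow on curved paths. I will inspect high-T frames for tracking mistakes.

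Then comes the deciding comparison. Using forward movement only, I will average all three measures around each cell's calcium peaks, starting with windows of one to two seconds and adjusting for transient length. Reversals and pauses can have their own calcium signals, so they get separate treatment. No cell gets dropped for a weak overall correlation.

A candidate's effect must repeat across animals, exceed what time-shifted traces give, and be absent with a calcium-insensitive fluorophore. Opposite changes in U and T count as one finding, and some cells may show neither. Neural evidence for this masking is limited to one cell, so I will compare the three curves for each of ours. Silencing can then address whether a candidate drives bending or merely senses it.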